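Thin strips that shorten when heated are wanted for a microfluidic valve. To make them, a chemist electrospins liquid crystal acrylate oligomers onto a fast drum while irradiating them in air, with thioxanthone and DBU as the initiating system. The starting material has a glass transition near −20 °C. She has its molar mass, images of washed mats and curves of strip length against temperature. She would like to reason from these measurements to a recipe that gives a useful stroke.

Stroke comes from molecular alignment trapped in a network. Spinning creates that alignment, but a fiber above its glass transition relaxes and merges with its neighbors until it gels.

As a simple model, let order decay with time constant τ until the gel time t. The fraction retained is then about exp(−t/τ), so the aim is to make t/τ small. Cooling lengthens τ, which explains its appeal, but it lengthens t too. Generic activation energies can misjudge the balance, because curing in air depends jointly on propagation, end-group mobility and oxygen inhibition. If warming eases all three, t can fall faster than τ. The recipe therefore puts rapid gelation first.

1. Measure the uncured clearing point and stay below it. If it allows, heat the drum surface to about 50 °C with an infrared lamp, leaving the chamber near 26 °C.

2. Supply radicals generously, using 8–16% thioxanthone and 12–20% DBU relative to oligomer mass, under 365 nm light at 0.4 W/cm².

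3. Make the solution spinnable by branching short diacrylates with a tetrathiol, since long chains dilute reactive ends. Keep R = 2 × (moles of tetrathiol)/(moles of diacrylate oligomer) under 0.5. Begin near 0.3 g/mL in chloroform and collect at about 8 m/s.

4. Vary precursor length to scan crosslink density, (4 − 3R)/(2Mn + RM), with Mn and M the precursor and tetrathiol molar masses. Explore around 0.001 mol/g, or 1 mmol/g. Much looser networks forget their alignment, and much tighter ones hardly move.

5. Spin matched heated and unheated mats and wash them in dichloromethane. Judge shape by electron microscopy and alignment by polarized microscopy, then confirm with X-ray scattering and load-free thermal cycling.

That last step matters because the mechanism is inferred, and neither the size of the gain nor the best temperature is known. The argument may fail for fibers that land glassy, clear at low temperature or already cure quickly under nitrogen.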